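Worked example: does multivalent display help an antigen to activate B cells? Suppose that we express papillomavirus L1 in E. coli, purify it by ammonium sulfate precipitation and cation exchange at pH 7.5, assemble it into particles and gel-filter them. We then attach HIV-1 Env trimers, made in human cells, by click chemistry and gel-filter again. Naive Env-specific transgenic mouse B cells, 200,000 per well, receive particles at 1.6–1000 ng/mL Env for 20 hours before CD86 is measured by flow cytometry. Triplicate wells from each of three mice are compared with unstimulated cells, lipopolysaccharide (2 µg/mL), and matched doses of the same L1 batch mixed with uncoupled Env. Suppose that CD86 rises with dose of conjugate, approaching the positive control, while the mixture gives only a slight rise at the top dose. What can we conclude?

Let's follow what travels with L1. E. coli supplies endotoxin and nucleic acids, which can survive precipitation, ion exchange and gel filtration by sticking to particles. Mouse B cells respond to both. But our mixture contains the same L1 batch at matched doses and barely activates. For nonspecific stimulation to explain the gap, the conjugate would need many times more contaminant, which is unlikely after an extra gel filtration. That step also removes small click reagents, including any copper.

Coupling could also let Env-specific receptors concentrate particle-bound contaminants on the cell, adding Toll-like receptor signals. Our mixture doesn't reproduce that. However, this route already requires antigen recognition, and strong receptor crosslinking alone readily raises CD86 within 20 hours, so we need no such help to explain the result. It would matter more if we were claiming effects on proliferation or antibody secretion.

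We can conclude that displaying Env on these particles activates the specific B cells much more effectively than the same amount of soluble Env, most plausibly through greater avidity and receptor crosslinking. The slight top-dose response to the mixture could reflect soluble Env or trace contaminants, and doesn't alter that reading. Claiming complete independence from innate signals would require a further test, such as MyD88-deficient Env-specific cells.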